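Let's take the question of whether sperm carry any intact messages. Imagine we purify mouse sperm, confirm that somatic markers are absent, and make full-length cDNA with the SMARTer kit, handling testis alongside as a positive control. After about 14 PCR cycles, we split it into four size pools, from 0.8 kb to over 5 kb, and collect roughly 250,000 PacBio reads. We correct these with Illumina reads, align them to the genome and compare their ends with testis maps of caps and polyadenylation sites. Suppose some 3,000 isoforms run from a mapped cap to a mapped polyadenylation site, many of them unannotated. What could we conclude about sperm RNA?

I imagine a message made in a spermatid. Transcription stops, most cytoplasm is discarded, and the message waits through days of epididymal transit before purification and lysis. If it breaks along the way, oligo-dT can still prime its tail fragment, and template switching can copy that fragment without a cap. Could it then pass as intact? Its 5′ end would have to land on a mapped cap site. That might happen occasionally, but hardly for 3,000 isoforms with single reads joining both mapped ends. The absent somatic markers also make contaminating cells an unlikely source for so many.

I also wonder whether 250,000 reads are too few. A rare message could easily be lost during amplification, size selection or sequencing, but that shortens the catalogue without undermining the molecules actually seen. Depth would matter if I claimed that a transcript was absent.

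I would conclude that mouse sperm carry intact, polyadenylated transcripts, representing roughly 3,000 detected isoforms and probably more, including many previously unannotated ones. Because the method selects for long, tailed molecules, this does not tell me what fraction of sperm RNA is intact, or whether these messages are translated or act in the embryo.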